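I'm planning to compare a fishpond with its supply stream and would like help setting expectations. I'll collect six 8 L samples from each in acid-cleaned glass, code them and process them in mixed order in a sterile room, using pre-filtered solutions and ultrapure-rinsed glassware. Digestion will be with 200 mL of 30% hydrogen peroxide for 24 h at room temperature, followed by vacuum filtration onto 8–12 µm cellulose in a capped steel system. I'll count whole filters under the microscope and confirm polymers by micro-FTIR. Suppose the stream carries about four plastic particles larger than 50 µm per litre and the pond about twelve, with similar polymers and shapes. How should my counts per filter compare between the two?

Eight litres should hold about 32 particles from the stream and 96 from the pond, so I ask what else could create or hide a count. The microscope responds to shape and colour, which plant fragments can mimic, but micro-FTIR distinguishes those from plastic.

It cannot distinguish pond plastic from laboratory plastic. If both waters contained none, I would see only that background, equally in each because processing is mixed. Reducing the ratio to two would take about 32 stray particles per filter. With filtered solutions, rinsed glass and capped steel, I'd roughly expect a few, and even five gives 101 against 37, or 2.7-fold. Procedural blanks would measure this.

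Could pond residue hide particles? Room-temperature peroxide spares common polymers but leaves some algae and silt. The pond would have to lose a third of its count relative to the stream to fall to twofold, which seems unlikely for particles above 50 µm unless a visible cake forms. I'd split any slow-filtering sample across filters and sum them.

I expect about three times as many particles from the pond, roughly 96 against 32 per sample, with counting scatter of about ten and six. Incomplete recovery may lower both somewhat, but the difference should be clear.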